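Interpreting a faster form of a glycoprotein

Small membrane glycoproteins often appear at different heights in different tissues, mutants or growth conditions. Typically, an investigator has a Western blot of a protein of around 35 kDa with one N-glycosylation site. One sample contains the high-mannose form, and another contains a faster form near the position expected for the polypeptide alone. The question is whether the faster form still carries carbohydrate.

Position is informative only once the gel's resolution is known. To test it, digest separate portions of the high-mannose sample to completion with Endo H, which leaves one GlcNAc, and PNGase F, which leaves none. Mass alone suggests that products 203 Da apart should coincide. Mobility also depends on detergent binding, conformation and charge, however, and the Endo H product can run perceptibly higher.

Load untreated material, the Endo H digest, the PNGase F digest and the unknown in successive lanes, aiming for fine bands of equal strength. If the digests separate reproducibly, an unknown level with the PNGase F product is probably free of N-glycan, and one just above it probably retains sugar. If they coincide, the gel cannot discriminate between one residue and none.

Treat the unknown with PNGase F too. A shift confirms N-glycan, but its absence is inconclusive, since some remnants resist cleavage.

Support for this resolution is qualitative and comes from a single protein. Large proteins or short gels may show no gap, and the aspartate created by PNGase F may itself alter mobility. Identifying residual sugars requires mass spectrometry or NMR.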